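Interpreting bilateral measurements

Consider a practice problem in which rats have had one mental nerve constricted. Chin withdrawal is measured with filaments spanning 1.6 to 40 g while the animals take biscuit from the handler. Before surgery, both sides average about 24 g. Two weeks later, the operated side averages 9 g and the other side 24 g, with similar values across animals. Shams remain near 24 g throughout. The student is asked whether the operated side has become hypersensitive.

Most people would compare the two sides and conclude that it has, and here they would be right. That comparison misleads when the intact side's threshold climbs after surgery, opening a gap although the injured side has not changed. In this problem the intact side still reads 24 g, as do the shams. The filaments also cover the high thresholds of feeding rats, roughly 16–32 g. The entire gap therefore comes from a fall on the operated side. Run the usual paired comparison and report mechanical hypersensitivity.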